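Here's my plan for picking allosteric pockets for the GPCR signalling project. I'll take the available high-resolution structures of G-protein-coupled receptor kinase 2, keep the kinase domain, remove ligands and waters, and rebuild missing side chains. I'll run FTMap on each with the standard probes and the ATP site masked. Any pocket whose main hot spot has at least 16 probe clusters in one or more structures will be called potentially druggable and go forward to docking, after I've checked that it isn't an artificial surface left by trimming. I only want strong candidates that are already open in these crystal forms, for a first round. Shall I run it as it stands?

The first place information could be lost is the choice of structures. Crystals favour particular conformations, and many GRK2 structures contain inhibitors or Gβγ, so pockets that open only transiently will be underrepresented. That would undermine a complete inventory, but this round deliberately seeks sites that are already open.

Trimming comes next. Removing the RH and PH domains exposes surface that is covered in the intact protein, and the former contacts between the RH and kinase domains could attract probes. The planned check for artificial surfaces addresses this directly. Removing ligands and waters is normal FTMap preparation, while rebuilding side chains prevents missing atoms from creating false cavities. A poorly placed rotamer could still alter a marginal site, but is less likely to create a strong one.

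During mapping, the ATP site would ordinarily collect many of the probe clusters. Masking it sends them elsewhere, which can raise the counts at secondary sites. That is the purpose of the mask, however, and a main hot spot with at least 16 clusters is the conventional criterion for potential druggability. The label claims neither measured affinity nor an effect on kinase activity.

Finally, accepting a pocket from any one structure favours sensitivity and may admit a site peculiar to one conformation. Requiring agreement across structures would instead discard real pockets that depend on the state of the kinase. Since the survivors only proceed to docking, an occasional false positive costs little.

None of these concerns is likely to defeat the stated aim, and the plan can be run as it stands with good confidence.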